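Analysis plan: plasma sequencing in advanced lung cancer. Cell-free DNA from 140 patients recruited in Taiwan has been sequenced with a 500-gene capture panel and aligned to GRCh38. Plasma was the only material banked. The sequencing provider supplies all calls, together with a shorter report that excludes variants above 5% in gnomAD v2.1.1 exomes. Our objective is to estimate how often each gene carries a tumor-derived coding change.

The provider's only germline filter is an old exome release, built on GRCh37, and there is no leukocyte DNA to back it up. Plasma carries the patient's inherited variants, and any that the release omits will pass, however common they are. Gene-level prevalence could therefore reflect ordinary polymorphisms.

We will start from the complete calls, normalize them and annotate ancestry-matched frequencies from current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Taiwanese panel. Absent entries will be coded as missing. A frequency above 5% in any source will exclude a variant.

Updating the exome release is the priority. It can increase removals by tens of percent in tumor exomes, but the size for this panel is unknown. We will measure it on identical calls as 100 × (new removed − old removed) / old removed.

Because extra exclusions may include real mutations, we will review their database quality flags and allele numbers. Survivors with allele fractions of 40–60% in more than half of carriers will be marked possibly germline. None will be reported as confirmed somatic.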